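Ionophores are used to find out whether an enzyme moves charge across a vesicle membrane: collapse the opposing gradient, and such an enzyme speeds up. Valinomycin, however, can also inhibit a quinol-dependent nitric oxide reductase directly. The slowing may cancel the acceleration, making the enzyme look electrically neutral.

In neurons, a chloride channel blocker is meant to stop chloride entering, yet internal chloride can rise. The drug also makes the cell's interior less negative, which probably draws chloride through other routes. Each reagent does two things, and the instrument reports only their sum.

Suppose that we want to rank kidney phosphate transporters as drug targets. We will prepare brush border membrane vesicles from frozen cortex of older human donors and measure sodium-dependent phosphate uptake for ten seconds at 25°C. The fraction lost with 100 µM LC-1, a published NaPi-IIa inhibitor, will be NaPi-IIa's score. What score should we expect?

This score also gives one process the credit for a reagent's whole effect. A second action that opposes the first shrinks or reverses the estimate, as above, while one that works in the same direction enlarges it. Here LC-1 is the reagent, and NaPi-IIa's relatives, which also import phosphate, are the obvious candidates for a second action.

LC-1 in fact blocks all three SLC34 transporters: NaPi-IIa, IIb and IIc. Expect a score of around 70–80%, although NaPi-IIa carries only about 40% in older adults. The 20–40 percentage points belonging to NaPi-IIb/c would be misassigned, and a useful target might be overlooked.

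Split each preparation among vehicle, the selective NaPi-IIa inhibitor BAY-767, and LC-1, all in 1% DMSO. Titrate both drugs up to 100 µM, looking for plateaus. Subtract uptake in KCl from uptake in NaCl to obtain V, S and P respectively. Then rank the targets using (V − S)/V for NaPi-IIa, (S − P)/V for NaPi-IIb/c and P/V for non-SLC34 transport.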